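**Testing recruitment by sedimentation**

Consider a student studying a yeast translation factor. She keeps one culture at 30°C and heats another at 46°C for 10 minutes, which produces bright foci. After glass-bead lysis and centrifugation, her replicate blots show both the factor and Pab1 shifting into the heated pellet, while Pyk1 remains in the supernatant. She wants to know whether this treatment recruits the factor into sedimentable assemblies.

Her ordinary fractionation answers the question. Crosslinking before lysis matters when mild stress produces fragile associations, which can vanish from a pellet that still contains Pab1. Her only treatment is severe heat, which makes sturdy granules, and the factor has evidently survived extraction. Fixation is therefore unnecessary.

She should divide the factor's pellet signal by its supernatant signal, correcting for the share of each fraction loaded, and compare heated with unheated cells. A consistently higher ratio after heating supports recruitment into a stable assembly at 46°C, and she can report it as such.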